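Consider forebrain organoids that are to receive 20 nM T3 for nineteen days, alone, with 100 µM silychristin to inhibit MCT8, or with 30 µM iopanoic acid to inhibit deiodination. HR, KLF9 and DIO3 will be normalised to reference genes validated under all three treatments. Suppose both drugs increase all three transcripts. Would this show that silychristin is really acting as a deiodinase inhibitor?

Drifting reference genes would ordinarily be the first suspect, but these are validated for each treatment. The difficulty lies in assigning a mechanism from an output that two processes share. Different interventions can converge on one response, so agreement at the end of a pathway does not locate the action within it.

It seems natural that preventing T3 breakdown should increase expression and preventing entry should decrease it. In chronically treated brain organoids, however, both drugs can increase it while affecting hormone metabolism differently. The rise remains unexplained, and reclassifying silychristin on that basis would be a mistake.

The transcripts thus neither exclude MCT8 blockade nor reveal the mechanism. Culture six to ten organoids in 4 mL, and analyse medium by LC-MS/MS at a set time 48–72 hours after complete replacement. First establish that each drug reduces T3 depletion, calculated against organoid-free wells, without tissue loss. Then divide 3,3′-T2 by the sum of 3,3′-T2 and 3′-T1. A share staying near the T3-only value, typically about 40%, suggests impaired transport, while one above roughly 90% suggests impaired deiodination.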